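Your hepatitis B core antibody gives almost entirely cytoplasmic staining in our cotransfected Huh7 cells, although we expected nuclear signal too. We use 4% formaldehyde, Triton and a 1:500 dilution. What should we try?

I'd first try fixing earlier and staining a core-only transfection alongside, because your pattern may well be real. Core is often mainly cytoplasmic in Huh7 cells once it accumulates, and its distribution shifts with cell cycle. Cotransfected polymerase or large envelope protein can also hold it there. Compare 24 and 48 hours, replacing the partner plasmid with empty vector and including a lower core dose. If nuclear signal appears, the staining works. If your partner plasmid supplies polymerase, start below one-fifth of the core plasmid's mass and titrate down at constant core and total DNA, since the right dose depends on the construct.

The next possibility is poor access to nuclear core. Limit fixation to 10 minutes at room temperature, permeabilize with 0.5% Triton for 10 to 15 minutes, and compare 1:200 with 1:500 overnight at 4°C. On a spare coverslip, try methanol for 10 minutes at minus 20°C, although it can destroy conformational epitopes. Costaining for an abundant nuclear protein will quickly show whether antibodies are getting in.

Core antibodies also differ in their preference for assembled capsids or unassembled protein, so one pool can be missed. A second antibody against a different epitope is the best test, with a blot of nuclear and cytoplasmic fractions as the fallback, using lamin and tubulin to check purity.

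Include untransfected cells to confirm the cytoplasmic signal is specific, and measure confocal sections through the nucleus, since bright cytoplasm can make modest nuclear staining look absent. If both antibodies and the fractions agree, I'd trust the cytoplasmic result for those transfection conditions.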